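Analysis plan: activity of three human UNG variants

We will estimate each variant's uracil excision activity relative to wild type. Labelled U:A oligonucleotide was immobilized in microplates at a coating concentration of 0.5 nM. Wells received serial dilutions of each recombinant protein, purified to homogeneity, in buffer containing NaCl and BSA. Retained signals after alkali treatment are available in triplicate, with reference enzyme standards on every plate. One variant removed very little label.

Weak cleavage can mislead when crude nuclear extract supplies proteins that cover immobilized DNA, and such assays need competitor DNA. These wells received purified enzymes, so we will analyse the existing readings directly.

For each plate, we will fit the standards' retained signal to y = A·exp(−Bx) + C and calculate sample activity as x = −ln[(y − C)/A]/B, excluding readings near the plateau. Using dilutions where activity is proportional to protein, we will report activity per nanogram relative to wild type. The weak variant preparation will be interpreted as less active.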